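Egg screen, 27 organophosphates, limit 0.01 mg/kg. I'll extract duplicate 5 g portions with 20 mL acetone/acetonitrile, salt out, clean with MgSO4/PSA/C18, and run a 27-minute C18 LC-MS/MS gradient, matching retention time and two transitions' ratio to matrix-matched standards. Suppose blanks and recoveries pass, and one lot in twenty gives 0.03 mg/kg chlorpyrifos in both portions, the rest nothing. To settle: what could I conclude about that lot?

My first question is whether something natural in egg could pass for chlorpyrifos. Yolk is rich in lipids, and some will survive PSA/C18 cleanup. To fool me, though, a compound would have to elute at the same time on a 27-minute gradient, share the precursor mass, and give both fragments in the right ratio. It would also have to be absent from my blank matrix and the other nineteen lots, and supply about two thirds of the signal to make a compliant lot read 0.03 mg/kg. Duplicates wouldn't expose such an interference, but that combination is very unlikely. Coeluting lipids mostly alter ionisation, which my matrix-matched standards largely correct.

Could I have introduced real chlorpyrifos myself? Carryover would normally fade between injections, and stray contamination would rarely give the same level in two separately extracted portions while leaving the blanks and other lots clean. A real residue is also chemically sensible, since chlorpyrifos is lipophilic and can pass into yolk.

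Then I wonder whether the number is far enough above the limit. Even allowing a conventional expanded uncertainty of 50%, I get roughly 0.015 to 0.045 mg/kg, all above 0.01. Differences in recovery or ionisation between egg lots would have to inflate the result threefold, whereas I'd expect a few tens of percent at most.

I would conclude that the sample from that lot contains chlorpyrifos at about 0.03 mg/kg, three times the limit, and that the lot is non-compliant, provided it was sampled representatively. I'd report the result with its uncertainty and have the lot held and traced. The measurement doesn't tell me whether the source was feed or treatment of the housing, or whether every egg carries the same amount, and exceeding the limit doesn't by itself establish a health hazard.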